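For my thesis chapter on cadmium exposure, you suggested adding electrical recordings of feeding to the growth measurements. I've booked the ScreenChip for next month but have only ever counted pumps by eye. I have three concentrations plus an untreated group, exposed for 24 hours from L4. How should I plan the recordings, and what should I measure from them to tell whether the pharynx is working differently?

I'd aim for 20 to 30 worms per group, spread over at least three independent exposures, with pump frequency as the main outcome.

1. Practise on untreated adults first. Cadmium stunts growth, so check that your smallest worms fit the chip snugly, since a loose fit weakens the signal.
2. Stagger exposures so that everyone is recorded near 24 hours. Run all four groups each day, blinded and in rotating order, allowing about five minutes per worm.
3. Wash the worms and incubate them in 10 mM serotonin in M9 for 20 minutes, keeping timing and temperature consistent.
4. Let each settle for 30 seconds, then record for two minutes. Count non-pumpers rather than discarding them.
5. Extract frequency, pump duration (E to R spike), interpump interval and its variability, and the R/E amplitude ratio. Check the markers by eye, and treat raw amplitude cautiously because it depends on size.
6. Summarise each worm, then compare doses with exposure day as a block.

Longer pauses with normal pumps suggest reduced neural drive, while altered duration or waveform points towards the muscle or its inhibitory input. Compare durations at similar rates, since slower pumps tend to last longer. E to R times the corpus and may miss changes in the terminal bulb. That won't matter in every setup, but before calling duration unchanged, check by measuring to the small r spike after R or filming the grinder.

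Keep some counts by eye on food too, because serotonin can mask a reduced willingness to feed.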